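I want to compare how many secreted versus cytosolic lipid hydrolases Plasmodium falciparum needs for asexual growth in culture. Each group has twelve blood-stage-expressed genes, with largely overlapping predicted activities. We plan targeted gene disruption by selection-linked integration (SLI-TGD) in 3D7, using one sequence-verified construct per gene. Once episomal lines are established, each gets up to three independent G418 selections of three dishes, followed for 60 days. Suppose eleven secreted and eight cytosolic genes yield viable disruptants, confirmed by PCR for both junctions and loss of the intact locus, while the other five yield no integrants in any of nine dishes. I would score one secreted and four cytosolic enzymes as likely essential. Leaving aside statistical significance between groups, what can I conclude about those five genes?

I have nineteen confirmed disruptions and five absences, so I need to work out what must happen for a parasite to survive G418. The episome has to recombine through a short homology region, the native promoter has to drive the truncated fusion, and the skip peptide has to release enough neomycin phosphotransferase into the cytosol. Only then does survival test whether the hydrolase is dispensable.

For secreted targets, a signal peptide could drag the resistance protein into the ER, where it would offer little protection. Eleven successes out of twelve rule that out as a general obstacle, though not for the remaining gene.

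Could the five simply be unlucky? Established episomal lines remove transfection failure, and nine dishes followed for 60 days make chance unlikely at an ordinary integration rate. But every dish for a gene shares one homology arm, one truncated fusion and one promoter. Sequence verification doesn't show that the arm recombines, and blood-stage expression doesn't show that the promoter supplies enough marker through the cycle. Either shortfall would fail nine times, exactly as a lethal disruption would. Success at other loci can't settle this.

Overlapping predicted activities don't settle it either. Similar enzymes could have unique roles, while redundancy could hide a required activity among the nineteen. And just three technical failures among the cytosolic genes would erase the whole contrast.

To separate the explanations, I'd use each original homology arm to integrate a recodonised remainder of the gene, preserving function and flanked by loxP sites, in a DiCre background. Recovering integrants would show that targeting and selection work there, and excision would test the growth requirement directly.

For now, I'd report the five as refractory to SLI-TGD and candidates for essentiality, and hold back the count of one versus four required enzymes until that conditional test is done.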